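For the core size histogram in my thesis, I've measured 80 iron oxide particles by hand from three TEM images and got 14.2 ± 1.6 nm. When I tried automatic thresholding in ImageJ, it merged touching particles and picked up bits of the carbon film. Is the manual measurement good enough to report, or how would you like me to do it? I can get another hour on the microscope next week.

Manual measurement is perfectly acceptable for a thesis, and better than thresholding that you know is wrong. With 80 particles, the standard error is about 0.2 nm, probably smaller than the microscope's calibration uncertainty. The weaker points are that three fields may not represent the sample, and that 80 particles make a rough histogram. I'd use the extra hour to reach about 300.

Take 10 to 15 images across several grid squares, at one magnification giving at least 50 pixels across a particle. Choose thinly covered areas and stay close to focus, since strong fringes make the edge ambiguous. If the grid is crowded, bring one prepared at a five- to tenfold dilution, on ultrathin carbon if available.

Measure every particle with a clear outline in each field, including touching ones, and exclude those cut by the frame. Stick to your existing definition of diameter if you want to pool the data, and save the selections in the ROI Manager so that you can revisit them. Plot with bins of about 1 nm and report the mean, standard deviation, numbers of particles and images, and that you measured manually in ImageJ. If the session falls through, report your present result that way.

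Automation is only worth it if you have many more batches to size. In that case, apply a Gaussian blur of about 2 pixels, subtract the background, threshold, and run Watershed to split neighbours. In Analyze Particles, a minimum area near 30 square nanometres and circularity above 0.7 should reject most carbon speckle. Check the outlines against your hand-measured images before trusting it.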